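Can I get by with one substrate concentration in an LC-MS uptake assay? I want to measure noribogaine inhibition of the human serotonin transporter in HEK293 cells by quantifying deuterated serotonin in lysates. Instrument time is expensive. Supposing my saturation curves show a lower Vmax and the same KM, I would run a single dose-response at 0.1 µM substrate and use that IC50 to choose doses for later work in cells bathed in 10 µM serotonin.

A lower Vmax with a steady KM arises when an inhibitor works equally well at low and high substrate, but you also get it when KM moves by less than your assay can resolve. And curves collected without serotonin preincubation cannot tell you what earlier exposure does. Noribogaine gives this pattern in your cells, yet it is roughly three times as potent with 10 µM serotonin present before and during uptake as at 0.1 µM. Changing the detector doesn't remove that, so spend the extra injections as follows.

1. Pick substrate levels far below and well above your KM. If it is around 2 µM, your 0.1 and 10 µM are suitable.

2. At each level, prepare two noribogaine dilution series. Preincubate one for 10 minutes with drug alone and the other for 10 minutes with drug plus ordinary serotonin at that level. The high-serotonin preincubation matters most, since it resembles your later work.

3. Exchange into deuterated serotonin at the same level, keeping the drug present. Stop within the linear phase and quantify only the deuterated form, so preloaded serotonin isn't counted.

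4. Subtract nonspecific uptake, normalize each series to its own drug-free control and fit IC50 with a confidence interval.

5. Collect saturation curves with matching preincubations. For each schedule, fit v = Vmax·S/[KM(1 + I/Kic) + S(1 + I/Kiu)], where S is substrate, I is inhibitor, and Kic and Kiu are the competitive and uncompetitive constants.

6. Calculate the predicted apparent KM, KM(1 + I/Kic)/(1 + I/Kiu). If your measured interval covers both this and the control KM, you couldn't have resolved the drop.

A lower IC50 at high substrate on both schedules means an uncompetitive component. A drop only after serotonin preincubation means dependence on prior exposure. Precise, constant values on both justify "noncompetitive" over this range. For your later work, choose doses from the curve preincubated with 10 µM serotonin.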